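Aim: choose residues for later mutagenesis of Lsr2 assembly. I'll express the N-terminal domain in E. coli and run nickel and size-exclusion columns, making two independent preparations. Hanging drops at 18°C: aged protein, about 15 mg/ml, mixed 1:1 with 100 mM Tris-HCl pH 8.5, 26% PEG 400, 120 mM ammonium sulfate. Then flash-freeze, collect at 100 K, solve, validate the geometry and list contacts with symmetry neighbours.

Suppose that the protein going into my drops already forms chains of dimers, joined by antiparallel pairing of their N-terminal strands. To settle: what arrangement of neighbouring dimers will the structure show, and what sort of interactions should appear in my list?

A crystal grows from the species present in the drop, and an existing assembly is usually built into the lattice with its interfaces intact. A repeating chain is readily accommodated because a screw axis or lattice translation can relate each dimer to the next. The asymmetric unit may therefore hold only a monomer or dimer, with the chain appearing when I generate symmetry mates.

Could the links between dimers be merely a product of packing? That would require them to form during crystallisation, but here the strand pairing exists before the drops are set. The precipitant would have to break it and substitute something else, and PEG 400 with modest salt at pH 8.5 is unlikely to do that. High protein concentration and crowding should favour association. Packing may adjust the chain's twist and will determine how chains lie side by side, but the link itself belongs to the protein.

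So I expect continuous chains of dimers running through the crystal, with an N-terminal strand from each dimer paired antiparallel with one from its neighbour to form a short intermolecular β-sheet. Both preparations should show the same connection.

The list should contain a ladder of main-chain N–H···O=C hydrogen bonds between the paired strands, with donor–acceptor distances of roughly 2.8–3.1 Å, repeated at each junction. Alongside these should be van der Waals and hydrophobic contacts between side chains, and possibly side-chain hydrogen bonds or salt bridges. Lateral contacts between chains will also appear, probably as smaller, more scattered, often water-mediated patches.

For mutagenesis, I'll choose side chains buried or paired at the strand junction, avoiding the dimer's own core. Alanine substitutions will test those side chains, while a proline substitution or short N-terminal deletion will test the backbone pairing.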